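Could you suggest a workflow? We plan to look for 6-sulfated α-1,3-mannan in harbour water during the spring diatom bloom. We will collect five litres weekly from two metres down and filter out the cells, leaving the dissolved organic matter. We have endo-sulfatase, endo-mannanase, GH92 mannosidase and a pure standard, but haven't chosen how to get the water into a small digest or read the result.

Shrinking a mixture enriches whatever is retained with your target. If some of that hinders the detection reaction, more sample can mean less signal. DNA extracts from sheep nasal swabs do this in PCR, so that tenfold dilution reveals infections missed in undiluted extract.

Your water will contain many algal polymers. These enzymes can fail completely on concentrated, desalted diatom exudate, possibly because other sulfated glycans inhibit them. I suspect bloom water could do likewise, hiding a real mannan peak.

Use anion exchange before digesting. Collect NaCl steps, including 1.35 and 2.5 M, find the mannose-rich fractions by acid hydrolysis, and desalt them. Read reducing sugars with PAHBAH against a heat-inactivated control. The product is mostly mannose-6-sulfate, so a mannose kit would need an additional exo-acting sulfatase. Spike each negative, and buffer, with equal amounts of pure mannan. If the sample gains less signal, record "inconclusive" and purify further.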